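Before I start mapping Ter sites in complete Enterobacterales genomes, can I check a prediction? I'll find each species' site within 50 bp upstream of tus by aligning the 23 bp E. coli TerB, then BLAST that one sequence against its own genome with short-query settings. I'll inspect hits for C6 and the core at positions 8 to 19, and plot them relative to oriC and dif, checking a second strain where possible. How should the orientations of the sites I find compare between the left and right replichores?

I'll work from what the sites do. Tus bound to Ter stops a fork arriving at the non-permissive end, where unwinding lets C6 flip into its pocket, and allows a fork from the other side to pass. A fork trap therefore needs sites that admit forks travelling from oriC and stop those that overshoot the terminus. Since forks run in opposite directions on the two replichores, the sites should be inverted relative to each other.

Could a single short query distort that picture? It could certainly miss divergent outer sites, and relaxed settings could admit lookalikes. But BLAST searches both strands equally, so missed sites reduce the count without reversing those that remain. As a rough check, an exact 12-base core plus one fixed base would occur by chance about 0.15 times across both strands of a 5 Mb genome, somewhat more given its AT richness. Allowing mismatches raises that quickly, but obscuring the pattern would require chance hits to rival the real ones, which seems unlikely with a species' own query and your inspection of C6 and the core. I would treat counts as provisional and trust the orientations of strong hits.

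I expect opposite orientations on the two replichores and a consistent orientation within each, with the non-permissive C6 ends facing the terminus region and the permissive ends facing oriC. With TerB written in the usual way, beginning AATAAGTATG, position 6 reads G and C6 lies on the complementary strand. Hits should then be on the minus strand where coordinates increase from oriC towards dif, and on the plus strand on the other replichore. The switch should fall between the innermost opposing sites, usually near dif although not exactly at it. An occasional exception could be a weak lookalike or a local inversion, which the second strain will help you assess.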